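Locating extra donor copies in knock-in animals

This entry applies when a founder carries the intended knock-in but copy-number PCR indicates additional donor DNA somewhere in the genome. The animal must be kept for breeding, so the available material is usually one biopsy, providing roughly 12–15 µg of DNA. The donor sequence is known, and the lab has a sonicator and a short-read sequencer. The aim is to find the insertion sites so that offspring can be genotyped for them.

Circularize the founder's DNA, reopen donor-containing circles with Cas9, and read into the adjoining genome. Fragment with enzymes for this adaptation of CIRCLE-seq. The standard sonication route takes 25 µg per reaction, which makes a biopsy look inadequate, but enzymatic fragmentation may cut that requirement severalfold.

1. Design a guide near each end of the donor, so that reads can reach flanking DNA.
2. Allow 3.5–4 µg per reaction in buffer without EDTA, which would inhibit fragmentation.
3. Digest to a mean of 300 bp with KAPA HyperPlus or a similar kit. Set the duration with a time course on identically extracted spare DNA to conserve the sample. Correctly sized sonicated DNA is no guarantee of equal yield, possibly because its ends are damaged.
4. Repair and A-tail the ends, ligate the uracil-containing stem-loop adapter, and add lambda exonuclease and exonuclease I. Only molecules capped at both ends survive.
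5. Open and prepare the ends with USER and polynucleotide kinase. Ligate at 5 ng/µL to favor self-closure, then use Plasmid-Safe DNase to remove linear background.
6. Measure recovery on one aliquot as circle mass over input mass, because the yield advantage has little replication behind it. Total input equals 250 ng times the number of reactions, controls included, divided by recovery. Request another biopsy only if this exceeds the stock.
7. Cut 250 ng of circles in 100 µL with 90 nM each of Cas9 and guide to create ends for library preparation. Sequence the library and map the flanks.
8. Confirm that cuts match the guides and PAMs, which shows that cleavage worked. Review unusual reads, since fragmentation enzymes can join nearby opposite-strand sequences.
9. Test every location by junction PCR, as more than half may fail confirmation.

An empty result does not clear the animal. Insertions lacking the guide sites are invisible, and repeats or long homology arms can prevent short reads from placing an insertion.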